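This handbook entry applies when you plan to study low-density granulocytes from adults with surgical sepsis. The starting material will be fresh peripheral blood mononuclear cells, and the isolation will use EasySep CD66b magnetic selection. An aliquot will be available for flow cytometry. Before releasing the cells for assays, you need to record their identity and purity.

Most people would stain for CD66b alone, but in these patients the selection also captures CD66b-low monocytic cells, which count as pure.

1. Add CD14 to the stain, because it distinguishes them from granulocytes.
2. Keep monocytes inside the scatter gate and count even the CD14⁺ cells below the CD66b threshold, so that none are missed.
3. For granulocyte-specific assays that this share would affect, first try sorting or prior CD14 depletion. Recheck composition, recovery and activation, since handling may alter them.
4. Whenever a meaningful monocytic share remains, report both shares and assign results to the mixture.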